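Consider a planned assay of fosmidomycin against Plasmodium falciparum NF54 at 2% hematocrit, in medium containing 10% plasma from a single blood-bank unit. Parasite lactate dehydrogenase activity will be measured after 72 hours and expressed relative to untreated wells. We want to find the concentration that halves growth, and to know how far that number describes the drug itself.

As a simple model, write isoprenoid supply as M(c) + S, where M is synthesis at drug concentration c and S is salvage through prenol kinase. Growth halves when supply falls to a threshold T, so M(IC50) = T − S.

Without drug, M alone suffices, so equal control growth says nothing about S. With drug, a larger S means that M must be pushed lower, raising the IC50. Plasma contributes to S, most likely as geranylgeraniol.

To expose that contribution, hold the donor constant and calculate R = IC50(whole) / IC50(delipidated), with both plasmas at 10%. Expect roughly three. Extract 20 mL of plasma with solvent, dialyze overnight against 5 L of 0.9% saline, and supplement its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Run the pair three times with shared red cells and readout. If untreated growth is similar, a consistent R above one demonstrates a medium effect, leaving open the lipid's identity and any role of processing.

Kinase loss sensitizes parasites even in delipidated plasma or lipid-rich albumin, so S is zero in neither. Therefore report each medium's IC50 separately, and compare experiments only at a fixed lipid source, lot and concentration.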